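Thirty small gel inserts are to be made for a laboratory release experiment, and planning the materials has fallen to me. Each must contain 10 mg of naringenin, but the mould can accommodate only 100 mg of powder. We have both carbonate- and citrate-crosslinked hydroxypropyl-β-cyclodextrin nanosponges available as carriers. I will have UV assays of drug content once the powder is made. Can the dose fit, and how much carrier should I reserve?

Whether it fits depends mostly on how I load the powder. I might naturally stir in water and freeze-dry the supernatant, but for naringenin in these networks that delivers about a tenth of what an ethanol soak and filtration delivers.

From ethanol, the carbonate polymer carries roughly 20 mg of drug per 100 mg of carrier. One dose therefore needs about 50 mg of carrier, or 60 mg of finished powder, which fits. The aqueous product would need around 500 mg and would wrongly make the insert look impossible. Citrate holds about a quarter as much as carbonate, so even its ethanol product would need around 200 mg.

Thirty inserts require about 1.5 g of carbonate carrier, and I will reserve 2 g to cover losses and assays. That goes into 400 mL of absolute ethanol containing 4 g of naringenin, stirred in darkness for 48 hours. After filtering, I will dry the solid for 72 hours at 25 °C, assay it, and weigh out whatever mass supplies 10 mg per insert.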